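A healthy-looking cell layer is easily misread as uninfected. When Newcastle disease vaccine vectors are counted by the damage they do, some cell lines support infection while barely changing in appearance. The count comes out too low, since it requires visible injury as well as infection.

Likewise, zero seconds on a rotating rod need not mean that a rat with a spinal injury cannot balance. The animal may have declined to try. In each case, the score demands something beyond the property under study, so some true positives vanish.

**Exercise**

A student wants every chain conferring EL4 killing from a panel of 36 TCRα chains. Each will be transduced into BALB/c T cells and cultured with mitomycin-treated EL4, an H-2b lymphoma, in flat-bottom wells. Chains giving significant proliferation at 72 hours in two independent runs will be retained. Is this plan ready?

**Solution**

Look at what a chain must do to be retained. Killing is the property sought, like infection or balance, while proliferation is the added demand, like visible injury or effort. Killers do not always meet it, probably because tumor cells give weak costimulation. About half may be rejected, and repeating the run will not remove that bias.

The student should also screen against H-2b splenocytes, with BALB/c splenocytes as controls. Plate 300,000 mitomycin-treated, washed splenocytes with 100,000 responders in round-bottom wells. Although the vaccine assay can simply switch cells, both stimulators are needed here, because occasional chains register only against tumor. Advance chains passing either first, then test the double negatives too, since the student wants every killer. Retain those that specifically kill untreated fluorescent EL4 above control levels after 24 hours at 2:1.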